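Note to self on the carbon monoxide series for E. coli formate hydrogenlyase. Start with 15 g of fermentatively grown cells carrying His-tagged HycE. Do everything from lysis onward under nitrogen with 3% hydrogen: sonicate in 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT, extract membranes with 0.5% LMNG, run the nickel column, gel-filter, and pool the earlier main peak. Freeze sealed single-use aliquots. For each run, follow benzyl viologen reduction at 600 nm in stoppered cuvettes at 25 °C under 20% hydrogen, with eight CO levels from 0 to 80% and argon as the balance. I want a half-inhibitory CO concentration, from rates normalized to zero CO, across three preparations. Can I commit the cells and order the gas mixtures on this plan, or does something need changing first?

Benzyl viologen reduction is a general hydrogenase assay, so the first concern is whose activity it reports. Fermentative cells also contain hydrogenases 1 and 2, which would confound an extract, but affinity purification through HycE followed by gel filtration should largely remove them. The earlier main peak should favour the assembled complex. Loss of the loosely bound formate dehydrogenase would matter for formate-driven turnover, but hydrogen oxidation with a dye does not require it.

Oxygen damage is addressed by anaerobic handling and sealed aliquots, while 1 mM DTT is ordinarily tolerated by nickel resins. Differences in active fraction between preparations cancel on normalization. The enzyme normally makes hydrogen, but it runs readily in reverse, and 20% hydrogen near neutral pH provides enough driving force to reduce benzyl viologen.

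Hydrogen and CO compete at the active site, so a series that displaced hydrogen would exaggerate inhibition. Here hydrogen stays at 20% and CO replaces only argon, with the top mixture adding up to exactly 100%. The result will be an apparent value for hydrogen oxidation at that hydrogen level, which satisfies the stated aim. Light can dissociate bound CO, but a weak measuring beam at 600 nm is unlikely to do so appreciably.

That leaves the range. At atmospheric pressure, 80% CO gives roughly 0.8 mM in solution, using a typical solubility. This is high enough to make bracketing the midpoint likely, but CO sensitivity varies widely among hydrogenases, and evenly spaced levels could all fall above it. The spacing has not been specified, and a geometric series covers that risk at little cost.

The plan is sound, with fairly high confidence. Commit the cells and order the mixtures, spacing the CO levels roughly geometrically, for example 0, 0.1, 0.3, 1, 3, 10, 30 and 80%.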